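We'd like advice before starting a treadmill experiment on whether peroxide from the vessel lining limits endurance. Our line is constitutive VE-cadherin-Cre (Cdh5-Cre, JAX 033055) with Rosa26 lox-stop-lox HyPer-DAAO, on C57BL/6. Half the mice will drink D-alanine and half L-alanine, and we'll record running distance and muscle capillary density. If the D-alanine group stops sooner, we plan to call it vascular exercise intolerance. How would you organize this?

Comparing active and inactive substrate is the standard design, but it cannot identify the cells responsible. Your mice express the enzyme in virtually all lumbar dorsal root ganglion and nodose neurons besides the endothelium. Activation damages sensory ganglia and produces ataxia, so a mouse might stop running because it cannot place its feet.

Build the experiment around a second cross, using your existing allele and Tie2-Cre (JAX 008863). Those mice express it in arteries, have no detectable expression in dorsal root neurons, and do not become ataxic on treatment. Establish that the enzyme works in vessels of both lines, then use one dosing and running schedule throughout.

Endurance also depends on the heart and lungs, which have vagal sensory input. Nodose sparing by Tie2-Cre is an open question, so stain untreated ganglia for transgene, NeuN and an endothelial marker.

With those neurons spared, impairment in both lines favors endothelium, though blood cells remain possible contributors. Impairment with Cdh5-Cre alone implicates neurons without clearing vessels. Reserve the word "vascular" for a deficit that survives the change of driver.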